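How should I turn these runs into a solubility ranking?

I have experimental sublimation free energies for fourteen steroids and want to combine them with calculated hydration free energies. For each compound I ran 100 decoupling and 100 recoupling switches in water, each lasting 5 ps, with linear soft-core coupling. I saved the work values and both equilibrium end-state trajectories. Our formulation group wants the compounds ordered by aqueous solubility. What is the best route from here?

The usual route feeds those work values into the Bennett acceptance ratio, but steroids grow in faster than water can leave. Water expelled late wastes work and can bias the estimate. At room temperature, a 6 kJ/mol error shifts solubility about tenfold.

Before ranking, pilot enveloping distribution sampling on your largest steroid, retaining soft-core interactions:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))]

Here A is decoupled, B is coupled, and β = 1/kT. Your saved trajectories supply each end state's mean μ and standard deviation σ of ΔU = U_B − U_A. Choose E = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

The minus sign matters most. It draws ΔU toward the moving offset, so leftover water strengthens the coupling and the cavity opens sooner.

If dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, falls, rerun the series. Count the changing offset in the work and add E(1) to each Bennett estimate. Then add the sublimation free energies, using matching standard states. The lowest sum predicts the highest solubility.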